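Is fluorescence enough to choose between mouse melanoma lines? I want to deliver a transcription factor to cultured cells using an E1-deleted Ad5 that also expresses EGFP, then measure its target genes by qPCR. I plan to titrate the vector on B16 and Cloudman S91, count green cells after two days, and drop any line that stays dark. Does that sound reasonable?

Yes. Dropping dark lines is a mistake when choosing models for immune studies of an E1A-intact virus. With ZD55, for example, B16 shows essentially no EGFP or killing but still makes E1A, and its tumors respond strongly to injection.

Your vector is E1-deleted, so there is no E1A to look for, and transgene expression is exactly what your experiment requires. The reporter answers that question. Run the titration with untransduced controls, discard lines that stay dark, and use a dose that gives good expression in healthy cells.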